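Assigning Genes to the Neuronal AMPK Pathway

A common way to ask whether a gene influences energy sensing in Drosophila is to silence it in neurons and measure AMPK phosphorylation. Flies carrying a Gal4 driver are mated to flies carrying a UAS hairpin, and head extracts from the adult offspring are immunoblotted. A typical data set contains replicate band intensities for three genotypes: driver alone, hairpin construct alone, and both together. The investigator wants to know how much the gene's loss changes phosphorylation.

Only one of these three genotypes is actually making a hairpin. It therefore differs from the others in two ways: it has less of the gene product, and it is carrying out induced RNAi. This matters because even a hairpin with nothing to silence can roughly double or triple head phospho-AMPK when driven in neurons. Verifying knockdown leaves the two explanations entangled, as does adding an independent hairpin against the same gene.

The essential reference is a driven non-targeting hairpin, such as one against luciferase or GFP. Use the same driver and, as far as possible, the same genetic background, vector, hairpin type and insertion site. An unoccupied landing site cannot fill this role. Keep both original controls, and gauge variation between lines by also driving two or three hairpins against genes thought to be unrelated to AMPK.

Culture the genotypes side by side and load them on the same gels. Quantify phospho-AMPK, total AMPK and a loading control, then form two ratios from the normalized signals:

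Artifact = non-targeting / driver-only

Gene effect = knockdown / non-targeting

Apply the statistical test to the second comparison and state its confidence interval. Suppose, for illustration, that the knockdown is 3.0 times driver-only and the non-targeting control is 2.5 times. The estimated gene effect is then just 1.2-fold.

A value inside the range of the control hairpins neither supports nor excludes a specific role. One well beyond that range suggests specificity and merits confirmation by a mutant or tissue-specific CRISPR. An RNAi-resistant rescue also serves, provided the hairpin stays expressed and UAS copy numbers are equal.

The evidence for this artifact is confined to adult male heads, one driver and tubulin normalization, with little sampling of non-targeting hairpins. Activation of the RNAi machinery is a proposed cause only. Each laboratory should therefore establish the size from its own controls.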